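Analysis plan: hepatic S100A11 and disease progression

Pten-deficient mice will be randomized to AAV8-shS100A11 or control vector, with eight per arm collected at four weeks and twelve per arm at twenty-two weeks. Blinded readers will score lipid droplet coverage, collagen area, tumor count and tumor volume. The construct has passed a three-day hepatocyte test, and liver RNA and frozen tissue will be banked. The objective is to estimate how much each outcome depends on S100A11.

We will immunoblot S100A10 and S100A11 at both harvests, using paralog-specific antibodies, and express normalized protein and mRNA relative to controls. Chronic knockdown can cause a partial S100A10 protein deficit that escapes RNA assays and short cultures, although its generality is uncertain.

A deficit will trigger an S100A10-only arm with matched depletion to determine whether steatosis rises or falls here, because published findings conflict. We will then assign outcomes to the treatment, stating that S100A10 loss may enlarge the fibrosis benefit and, by promoting tumors, obscure a reduction in their number.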